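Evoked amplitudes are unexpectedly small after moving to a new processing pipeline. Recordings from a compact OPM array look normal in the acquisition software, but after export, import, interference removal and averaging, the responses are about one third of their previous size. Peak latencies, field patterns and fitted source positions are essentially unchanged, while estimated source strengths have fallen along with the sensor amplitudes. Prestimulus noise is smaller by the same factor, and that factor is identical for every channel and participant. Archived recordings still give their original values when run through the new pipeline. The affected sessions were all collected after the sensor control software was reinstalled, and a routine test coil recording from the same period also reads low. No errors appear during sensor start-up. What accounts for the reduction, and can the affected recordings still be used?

The reinstall has almost certainly reset the sensors' output gain, so the conversion from volts to tesla no longer matches. The recordings should be fully usable after rescaling. Signal and noise shrinking together indicates a scale error, while the archived data and low coil reading place it in acquisition or export. The live display can look normal if it autoscales or knows the current gain.

Compare the present settings with an old configuration file or log. On many QuSpin sensors, for example, the 0.33, 1 and 3 times settings give 0.9, 2.7 and 8.1 V/nT, so one step down produces exactly this reduction. If the gains match, compare the calibration factors in old and new export headers. Restore the original setting and repeat the coil recording with the same current and position to confirm.

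Multiply copies of the affected raw data by the ratio of the settings, probably three, rather than a factor estimated from brain responses. If the old settings are lost, use the ratio of the coil readings. Then rerun the pipeline, including noise covariances and artefact rejection, because fixed thresholds will have let larger artefacts through. Source strengths should return to normal, with latencies and positions essentially unchanged. Document the correction, and save the gain setting with every future session.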